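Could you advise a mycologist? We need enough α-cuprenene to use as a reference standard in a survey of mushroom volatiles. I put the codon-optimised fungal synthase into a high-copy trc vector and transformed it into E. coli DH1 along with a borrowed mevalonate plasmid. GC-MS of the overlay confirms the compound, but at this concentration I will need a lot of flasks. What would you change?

Reclone the synthase behind T7 on a ColE1-type vector and use DH1(DE3), since ordinary DH1 cannot transcribe from that promoter. Hold the mevalonate genes at moderate expression, using lacUV5 on p15A. Your present vector can leave the cells short of synthase even after codon optimisation, and unused farnesyl diphosphate then inhibits mevalonate kinase. Extra IPTG turns up both modules together. The benefit can range from slight to about threefold, and I can't predict it for a fungal enzyme, so grow a trc version alongside with the identical host and upstream plasmid.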